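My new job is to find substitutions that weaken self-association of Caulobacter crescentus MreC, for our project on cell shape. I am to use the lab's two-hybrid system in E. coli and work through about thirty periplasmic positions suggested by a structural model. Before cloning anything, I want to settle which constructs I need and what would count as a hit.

A strong full-length signal can coexist with little or no signal from the same mutant's isolated domain. That is a fact for E. coli MreC. I don't know whether it extends to Caulobacter, so I need a pilot before committing thirty mutants to one format.

First, can I spare the anchor? I'll keep it if the helix drives association or if folding needs periplasmic disulfides or cofactors. Otherwise I'll make cytoplasmic versions with no anchor and no signal peptide. The E. coli segment is 33–367, but my boundaries must come from this protein's topology.

I'll build wild type and several likely interface mutants in both formats, with each change in both T18 and T25. They go into BTH101 and onto selective LB with 40 µg/mL X-gal and 100 µM IPTG, overnight at 30°C, beside empty vectors.

If wild type is blue both ways and some mutants fade only as domains, I'll screen with the domain. That would show disagreement without telling me why. If the same mutants fade in both, I'll stay with full length. If everything is blue, I need more mutants. If the wild-type domain is white, I'll turn to full-length crosslinking.

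A white mutant domain might simply be degraded or misfolded. I'll blot for degradation, which leaves folding unanswered, and then retest in the whole protein. That needs a cysteine-free background with one interface cysteine. E. coli uses L108C, and I'll choose my site from the model. I must check that each mutant keeps its phenotype there, as many E. coli ones don't.

Cells get 200 µM bismaleimidoethane on ice for 15 minutes, followed by 28 mM β-mercaptoethanol. I'll count a stable candidate as a hit if its dimer fraction falls below the cysteine-only parent's, meaning it has either come apart or changed shape.

I'll order pilot primers for both formats first.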